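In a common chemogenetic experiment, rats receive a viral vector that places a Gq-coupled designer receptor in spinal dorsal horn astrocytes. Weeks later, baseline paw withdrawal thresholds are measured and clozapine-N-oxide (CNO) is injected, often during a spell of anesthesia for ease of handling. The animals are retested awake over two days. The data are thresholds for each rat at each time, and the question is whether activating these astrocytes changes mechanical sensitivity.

A hasty analysis would read flat thresholds as proof that these astrocytes cannot cause hypersensitivity, when the dosing conditions may have prevented it.

Follow how a threshold arises. CNO activates the astrocytes, while touch and movement drive Aβ fibers. When the two coincide, C-fiber synapses tend to strengthen, apparently with help from microglia. Without that input, they tend to weaken through glycine receptors. The direction seems to be set within minutes, so waking before the test does not recover the effect.

A rat's change in threshold can therefore be written as Δ = N + A(c), where N covers handling, retesting and off-target drug effects, and A(c) is the astrocyte effect under dosing condition c. Controls remove N. They cannot turn A(anesthetized) into A(awake), however well anesthesia is matched. The design follows from this.

1. Include an awake condition. Inject habituated rats intraperitoneally and free them at once, with uniform handling and at least 15 minutes of activity recording.
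2. Give CNO to receptor-expressing and control-vector rats in each condition. Use a preimplanted cannula to limit touch under anesthesia, and choose group sizes from pilot variability.
3. Measure at about 1.5, 4.5, 24 and 48 hours, and calculate Δ = threshold − baseline.
4. Estimate A(c) = mean Δ(receptor) − mean Δ(control), then calculate A(awake) − A(anesthetized).

Expect A(awake) to be negative and to fade by about two days. Expect A(anesthetized) to stay near zero, since weaker synapses need not produce analgesia.

Before interpreting a null, verify expression and the awake response. At 90 minutes, anesthetized dosing should also yield more c-Fos in Pax2-positive inhibitory neurons and less in presumed excitatory ones.

The evidence is limited and comes from male rats, and the depression may be absent in females. Behavior alone cannot separate anesthetic action from missing input. To check, record under anesthesia with CNO alone, Aβ-only sciatic stimulation alone (50 Hz, 0.1 ms pulses, five minutes), and both together.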